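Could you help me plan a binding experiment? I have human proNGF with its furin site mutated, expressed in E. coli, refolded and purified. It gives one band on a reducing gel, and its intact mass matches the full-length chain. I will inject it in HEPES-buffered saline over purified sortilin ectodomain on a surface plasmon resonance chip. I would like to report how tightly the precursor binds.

Your signal will come from mass accumulating on the chip, so it describes whichever forms of the protein are in the injected solution. With a cleavage-site mutant, those forms are in doubt when animal cells secrete it or are incubated with it. Their proteases may cut at a backup site, and a mutant that stays whole in one line can yield mature protein in another.

Your protein was made in bacteria, which lack furin, has the full-length mass, and meets only buffer and purified receptor. You can treat it as precursor and run the ordinary assay.

1. Immobilize sortilin at low density and prepare a reference surface.
2. Inject a dilution series spanning roughly a tenth to ten times the expected dissociation constant, with buffer blanks and a repeated concentration.
3. Subtract the reference and blank responses.
4. Fit the curves and inspect the residuals. If a one-to-one model fits, divide the dissociation rate constant by the association rate constant to obtain KD.

Report the result as an apparent affinity of the mutant proNGF, since a dimer can bind with avidity.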